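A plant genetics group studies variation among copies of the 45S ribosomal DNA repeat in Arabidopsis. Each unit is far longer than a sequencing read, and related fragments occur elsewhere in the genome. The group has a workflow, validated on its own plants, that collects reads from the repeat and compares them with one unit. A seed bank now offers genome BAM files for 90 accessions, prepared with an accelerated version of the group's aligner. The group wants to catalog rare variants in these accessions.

Remap all the seed bank's reads with the validated pipeline before collecting any ribosomal reads.

**1. How should the group do this?**

Obtain raw reads, or group each complete BAM by read name and convert it to paired FASTQ. Align to the whole genome with the validated aligner, version, options, and reference. Then extract within strict repeat boundaries, keeping multimappers, realign to one unit, and call variants.

**2. Why is realigning to one unit insufficient?**

It sees only the reads that the first alignment placed in the repeat. Reads assigned to related fragments stay lost, while imported reads make those fragments' differences look like rare variants. Even supposedly equivalent pipelines can divide reads differently.

**3. How much will this matter in Arabidopsis?**

That is unknown, because the limited evidence comes from human LPA, whose accuracy figures do not transfer. Process several accessions both ways, and use the delivered alignments only if the calls match. Also align the reference copies and flag differing positions as possible artifacts.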